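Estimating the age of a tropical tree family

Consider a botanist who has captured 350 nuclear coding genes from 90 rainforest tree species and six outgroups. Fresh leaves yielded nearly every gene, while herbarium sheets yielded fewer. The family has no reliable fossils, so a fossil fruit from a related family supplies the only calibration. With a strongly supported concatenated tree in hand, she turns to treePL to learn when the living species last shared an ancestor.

Her answer will be approximately the calibration age multiplied by the ratio of crown depth to calibrated node depth, both in substitutions per site. Alignment and filtering can change this ratio without disturbing the backbone, sometimes shifting an age by a third or more. Bootstrapping misses the shift because all replicates come from the same processed sequences. The evidence is narrow and supplies no correction factor, so she must measure the effect herself.

1. She builds at least two alignments of the same loci and samples, including one that respects codons.
2. She applies three cutoffs to each, such as 15%, 50% and 80% of genes per sample, preserving the taxa that define both nodes.
3. She gives every matrix its own branch lengths, cross-validated smoothing and dated bootstraps, with the fossil age constant.
4. Where intervals fail to overlap, she compares depth ratios, inspects outgroup alignments and long tips, and repeats on shared taxa, changing one step at a time.
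5. She tries other calibration ages and clock models on the preferred, youngest and oldest versions.

Her paper tabulates every estimate and interval, favors one on data quality, and leads with the sensitivity range across defensible analyses.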